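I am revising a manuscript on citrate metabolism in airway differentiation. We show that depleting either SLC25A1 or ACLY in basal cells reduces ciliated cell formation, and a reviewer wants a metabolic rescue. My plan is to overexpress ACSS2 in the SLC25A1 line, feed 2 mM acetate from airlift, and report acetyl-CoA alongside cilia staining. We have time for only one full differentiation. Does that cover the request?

That plan will probably reduce ciliation further. ACSS2 can lift overall acetyl-CoA in these cells without replacing what citrate provides for differentiation. I would allocate your inserts as follows.

First, give priority to knockdown cells expressing SLC13A5, with and without added citrate. Basal cells need that transporter to take citrate up, so confirm the rise inside them. Plan enough replicates to detect a partial rescue.

Second, include knockdown-resistant wild-type SLC25A1 and transport-dead R282H at matched protein levels to test the need for export.

Third, retain ACSS2 as a comparison of sources, crossing it with acetate in both control and knockdown backgrounds. Look up your medium's acetate content, because it may already be saturating.

Collect FOXJ1 chromatin samples around day 2. At three weeks, quantify cilia and FOXJ1 mRNA, plus goblet cells to reveal any general differentiation block.

If citrate succeeds where acetate fails, tell the reviewer that this and your ACLY data support reliance on citrate-derived acetyl-CoA. Present separate pools as a hypothesis, since overexpression could also explain the worsening.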